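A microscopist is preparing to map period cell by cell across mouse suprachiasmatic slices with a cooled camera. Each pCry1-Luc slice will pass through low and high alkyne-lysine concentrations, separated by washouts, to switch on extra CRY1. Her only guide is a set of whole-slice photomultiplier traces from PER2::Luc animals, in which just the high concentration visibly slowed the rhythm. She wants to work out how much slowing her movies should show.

The camera records a period set by a loop in which CRY1 binds PER2. Her earlier slices carried fused PER2, while the new ones carry native PER2, so the oscillator itself differs. Hence:

New lengthening = old lengthening + line difference.

Copying the old result sets the last term to zero, yet the fusion line appears less responsive. Across 1–10 mM, provisionally use 0.7–1 h. High-dose slowing may then double, and the low concentration should work, so she should keep it. Evidence is sparse, and imaging both lines together will check the offset.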